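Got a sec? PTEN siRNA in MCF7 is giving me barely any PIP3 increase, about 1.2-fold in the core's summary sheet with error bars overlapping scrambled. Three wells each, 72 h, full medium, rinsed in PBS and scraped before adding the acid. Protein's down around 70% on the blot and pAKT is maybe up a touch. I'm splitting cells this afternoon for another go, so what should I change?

Change the harvest first. PIP3 turns over in seconds, so rinsing and scraping live cells in PBS can erase the difference. Aspirate the medium, immediately add about 1 ml of ice-cold 1 M HCl per well of a six-well plate (or your core's usual acid), and only then scrape. Work one plate at a time, pellet cold and freeze at −80 °C.

There are three other things I'd address, in this order:

- The remaining 30% of PTEN may be enough to control PIP3, which would fit your barely changed pAKT. Aim for 85 to 90% loss by reverse transfecting as you split today, ideally with two separate siRNAs at 10 to 25 nM.
- Full medium may give you little contrast, especially as MCF7 already carries an activating PIK3CA mutation. Keep that condition, but add wells starved overnight, with and without IGF-1 at 50 ng/ml for 2 and 15 minutes. PTEN loss may show as a higher or longer response.
- Three wells may not resolve a small change. Use four, plus one for blotting, at matched confluence, and build up to three independent transfections. Ask the core how far PIP3 was above the blank, and for PIP3/PIP2 in each well. If signal is marginal, plate 6 cm dishes today.

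Include scrambled wells given a PI3K inhibitor, such as 1 µM pictilisib for 20 minutes. If IGF-1 doesn't raise PIP3 and the inhibitor doesn't lower it, sort out the preparation with the core. If both work and a deeper knockdown still gives 1.2-fold, the effect is probably just small in these cells.

In that case, stimulate, add the inhibitor and follow PIP3 decay over the first few minutes, which tests phosphatase activity more directly, or move to a CRISPR knockout.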